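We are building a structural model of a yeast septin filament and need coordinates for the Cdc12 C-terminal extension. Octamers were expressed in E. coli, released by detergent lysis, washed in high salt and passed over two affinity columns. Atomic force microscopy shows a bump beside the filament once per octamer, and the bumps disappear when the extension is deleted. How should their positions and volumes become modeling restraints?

Start from how a bump arises. The extension contains an amphipathic helix, which meets bacterial membranes during expression and lysis. Salt does not break hydrophobic contacts, and affinity columns retain whatever travels with the tagged protein. Even after detergent lysis, therefore:

V(observed) = V(domain) + V(lipid) + V(detergent) + tip broadening.

Cargo sits at its binding site, so it repeats with the octamer. Deleting that site removes domain and cargo together. Neither spacing nor deletion isolates V(domain), the only term your model needs. Determine the others as follows.

1. Image each construct without added lipid, looking for fusion or patches 4–5 nm thick. Allow for tip broadening, then compare volumes with 1.2 nm³ per kDa of domain.
2. Most importantly, extract each batch and a buffer blank with chloroform and methanol. Use mass spectrometry to look for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent.
3. Measure phosphorus in the washed organic phase, which excludes the septins' nucleotide. Establish fractional recovery f with a lipid spike and the detection limit with standards.
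4. If n moles of octamer each carry r phospholipids, the measured phosphorus is P = P(blank) + fnr. Hence r = [P − P(blank)]/(fn), with cardiolipin counting twice because it has two phosphates.
5. If lipid is present, wash immobilized protein with CHAPS before tag cleavage. Remove the detergent, then recheck r and octamer integrity, since this cleanup needs validating.
6. Reimage. Bumps that vanish from intact filaments and return with added lipid strongly support a lipid assignment and cannot supply domain coordinates.

The evidence that septins retain lipid comes only from imaging and deletions, so your chemistry must decide. Use the bumps as domain restraints if sensitive assays are negative and their volumes are fixed and domain-sized.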